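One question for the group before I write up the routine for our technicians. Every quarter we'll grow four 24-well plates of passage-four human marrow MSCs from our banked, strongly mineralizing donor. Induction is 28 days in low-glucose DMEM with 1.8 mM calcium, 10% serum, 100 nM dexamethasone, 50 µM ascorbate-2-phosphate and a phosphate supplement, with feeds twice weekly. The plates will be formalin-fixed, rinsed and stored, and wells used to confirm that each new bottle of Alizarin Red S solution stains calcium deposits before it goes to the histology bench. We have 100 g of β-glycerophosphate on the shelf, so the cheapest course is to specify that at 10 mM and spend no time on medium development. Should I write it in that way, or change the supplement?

My first hesitation is that β-glycerophosphate does more than support osteoblasts. Alkaline phosphatase cleaves it, and at 10 mM it can release enough phosphate to precipitate with 1.8 mM calcium whether or not the cells have built a proper bone matrix. That would matter if I were measuring osteogenesis. But these wells only have to show that a bottle of dye stains calcium deposits, and precipitated calcium phosphate binds Alizarin Red perfectly well. Lowering the dose would risk a weaker control for no benefit.

Could I end up with too little mineral? Serum contains fetuin, which restrains precipitation, and lots vary. Still, this is a strongly mineralizing donor at early passage, with 28 days of induction and dexamethasone promoting the phosphatase that releases the phosphate. Ascorbate-2-phosphate yields phosphate too, but 50 µM is negligible. Its collagen-promoting effect can make old monolayers contract and peel, yet nothing suggests that is happening here, and a lost well would be obvious before anyone tested a bottle on it.

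Could a bad bottle pass? Heavy deposits might conceal a modest loss of dye strength, but the stated job is to confirm staining, and changing the phosphate source would not make that quantitative.

That leaves what happens after culture. Unbuffered formalin can turn acidic and dissolve mineral, as can prolonged storage in water, which might make a good bottle look bad. Both are avoidable at no cost in the wording of the routine.

I am confident that medium development would buy nothing here. Write it in as 10 mM β-glycerophosphate from the stock on the shelf, specifying neutral buffered formalin and dry storage of the rinsed plates.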